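An interaction that draws support from adjacent components will be underestimated in any test that leaves them out.

Immunologists meet this when weakening cytokines, which carry signals between cells. A variant that barely holds an isolated receptor subunit can still bind cells well, probably because another subunit catches it. The reduced test reports a weakness that the full assembly makes up for.

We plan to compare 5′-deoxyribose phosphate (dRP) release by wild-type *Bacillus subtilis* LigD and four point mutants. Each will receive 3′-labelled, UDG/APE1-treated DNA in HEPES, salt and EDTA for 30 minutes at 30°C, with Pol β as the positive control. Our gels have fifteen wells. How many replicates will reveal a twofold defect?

Replication depends on having a signal, and this mixture offers an incomplete target with no means of completing it, so supporting contacts may be lost. The DNA, with its one-nucleotide gap, corresponds to the lone subunit, and a filled nick to the whole receptor. Expect even wild type to sit at background while Pol β works, making mutant defects invisible.

LigD needs that gap filled for detectable release, probably to bring the upstream end against the downstream duplex. Its metal-independent cleavage therefore does not justify this buffer.

1. Remove excess EDTA, and add 0.6 mM MnCl₂ and 10 µM templated dNTP.
2. For mutants that might impair synthesis, use a pre-filled nick with a dangling dRP.
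3. Count 5′-phosphate, adenylated and ligated products, correcting against no-enzyme lanes.
4. Run three independent wild-type pilots, and set the replicate number from their scatter.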